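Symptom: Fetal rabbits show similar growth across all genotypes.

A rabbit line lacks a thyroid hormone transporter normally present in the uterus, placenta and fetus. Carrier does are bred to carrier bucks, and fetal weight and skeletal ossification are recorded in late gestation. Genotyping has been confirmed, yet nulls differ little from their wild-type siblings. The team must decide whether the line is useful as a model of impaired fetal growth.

Possible cause: The reference animals may be affected too. A mutation that changes hormone handling during pregnancy could slow all the fetuses together, leaving little difference among siblings.

Test: Before retiring the line, breed wild-type does to wild-type bucks alongside new carrier matings. Use the same colony, match age and parity, and collect at identical times after mating. Score skeletons blind. Tabulate the three intercross genotypes and the offspring of wild-type parents as four groups.

For each collection age, model cross, genotype, sex and litter size, treating litter as random. The doe is the unit of replication between crosses. Subtract the mean for offspring of wild-type parents from the mean for intercross wild types. Add this shared effect to the null minus wild-type sibling difference to obtain the whole phenotype.

Interpretation: Close agreement between the wild-type groups, with a narrow confidence interval, supports the original reading. If they differ, review timing and litter sizes, and present both baselines. Reciprocal carrier × wild-type matings or embryo transfer can then help locate the source.

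Limits: This concern rests on one mouse gene and needs testing in rabbits. A difference between crosses does not itself prove altered hormone exposure.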